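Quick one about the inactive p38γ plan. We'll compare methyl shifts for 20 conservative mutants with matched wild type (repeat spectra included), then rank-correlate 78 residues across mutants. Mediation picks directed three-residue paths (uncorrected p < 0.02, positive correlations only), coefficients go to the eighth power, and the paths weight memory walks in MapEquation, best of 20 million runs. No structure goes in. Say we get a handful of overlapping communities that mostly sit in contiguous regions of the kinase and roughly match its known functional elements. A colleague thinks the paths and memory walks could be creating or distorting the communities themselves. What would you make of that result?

The processing could certainly impose some structure. An uncorrected p < 0.02 admits chance paths, the eighth power heavily favours the strongest coefficients, and memory walks allow overlap by design. MapEquation can also divide a sparse, noisy network into modules, and taking the best of 20 million runs only shows that the search was thorough. A handful of communities, on its own, wouldn't tell us much.

But for the method to have invented your result, it would also have to put the right residues together, and it has no coordinates or functional labels to work from. Groups made from chance paths among 78 residues would be scattered through the fold. They would be very unlikely to form several contiguous patches that also line up with known functional elements. That arrangement has to come from the shifts, and your matched wild type and repeat spectra help separate those from sample and measurement variation.

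The weighting could still move a borderline residue, split one region in two or change how much neighbouring communities overlap. Those effects matter at a finer level than the rough correspondence you're describing.

I'd take the result as good evidence that inactive p38γ contains groups of residues that respond together to mutation, organised broadly around its functional elements. Treat the exact edges as approximate, and report the communities as a real pattern in the data.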